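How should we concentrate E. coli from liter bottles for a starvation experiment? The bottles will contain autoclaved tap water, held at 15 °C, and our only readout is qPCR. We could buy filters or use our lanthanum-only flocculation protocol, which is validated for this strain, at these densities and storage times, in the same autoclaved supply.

You might worry about flocculation injuring starved cells, but qPCR doesn't need them to grow.

The other question with an existing protocol is whether its test material matches yours, since success in treated water may not carry over to untreated water. Lanthanum that captures bacteria after autoclaving can give no enrichment in fresh tap water, probably for lack of alkalinity, and 20 mM bicarbonate is then added first.

That failure requires unautoclaved water, and your bottles contain none. The validation applies directly, so use your protocol unchanged. Add lanthanum chloride to 0.2 mM, mix for 20 minutes and settle for an hour. Remove the upper 900 mL, then homogenize the remainder before extracting DNA.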